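Can a helper reagent do more than you asked of it? Crystallographers use a kinase to phosphorylate a peptide tethered to its binding protein. The kinase probably modifies the tether too, which can then occupy the binding site and be mistaken for the peptide. Any active catalyst may find a second target and create a convincing impostor.

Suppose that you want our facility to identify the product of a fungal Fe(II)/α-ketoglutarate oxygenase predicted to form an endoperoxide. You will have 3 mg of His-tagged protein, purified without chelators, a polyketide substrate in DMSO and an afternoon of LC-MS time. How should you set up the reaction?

Your helper would be the customary 50–100 µM Fe(II), and its second target the product's O–O bond. Unbound iron probably cleaves that bond, and the resulting isomer could be reported as the enzyme's product, although evidence is sparse. A tether can be redesigned, but your peroxide cannot, so the helper has to be limited.

We advise starting with no added iron, because copurified metal can be enough. Incubate 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in Tris, pH 7.5, for 2.5 hours at 30 °C. Submit a companion containing 100 µM FeSO₄, quenching both without acid. We will flag any peak that displaces another of identical mass in that companion.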